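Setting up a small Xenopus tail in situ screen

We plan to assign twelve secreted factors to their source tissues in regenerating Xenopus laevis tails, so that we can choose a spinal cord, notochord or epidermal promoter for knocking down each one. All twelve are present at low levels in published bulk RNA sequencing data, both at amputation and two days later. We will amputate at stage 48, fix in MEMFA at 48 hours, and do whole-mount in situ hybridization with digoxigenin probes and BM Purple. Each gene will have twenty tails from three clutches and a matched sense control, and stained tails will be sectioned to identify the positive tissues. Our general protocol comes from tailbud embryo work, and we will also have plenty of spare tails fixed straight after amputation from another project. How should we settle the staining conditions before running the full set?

A stage 48 tail is much harder to penetrate than a tailbud embryo, and your three candidate tissues are not equally exposed. The epidermis meets the probe directly, the spinal cord lies beneath skin and muscle, and the notochord sits inside a collagenous sheath. With scarce transcripts, a factor made mainly in the notochord could therefore look epidermal, and you would choose the wrong promoter. Sectioning after staining only shows where the reagents reached, and a clean sense control cannot reveal missing signal.

The spare tails are tempting for working this out, since all twelve transcripts are present at amputation. But they were fixed with the spinal cord and notochord open at the cut face, giving probe and antibody a direct way in. By 48 hours, wound epidermis has sealed that route. I would expect a mild proteinase K treatment to look adequate on the fresh stumps and then underperform in the regenerates. Harsher digestion chosen to penetrate mature stump tissue could instead strip the delicate bud. Similar bulk expression doesn't help with either problem, and the source tissue may itself change after injury.

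Clutch variation worries me much less, because twenty tails from three clutches should expose it. Nonspecific color trapped in the notochord is possible during long BM Purple development, but your sense controls should show that if developed for the same time.

I would settle the conditions on an extra batch of 48 hour regenerates, fixed exactly as for the screen. Try about three proteinase K treatments around your embryo condition, using a known marker for each tissue, such as sox2 for spinal cord, shh for notochord and a larval keratin for epidermis, along with two of your weak candidates. Section them and choose the mildest treatment that gives internal staining while preserving the bud and its covering.

As the one precaution, hybridize those same probes to a few regenerates cut open lengthwise after fixation, because abundant markers can look convincing despite poor access. If the opened tails show internal signal that intact ones lack, run the whole screen on opened tails. I am fairly confident that the spares would give too optimistic a picture of penetration, though only this pilot will tell you by how much.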